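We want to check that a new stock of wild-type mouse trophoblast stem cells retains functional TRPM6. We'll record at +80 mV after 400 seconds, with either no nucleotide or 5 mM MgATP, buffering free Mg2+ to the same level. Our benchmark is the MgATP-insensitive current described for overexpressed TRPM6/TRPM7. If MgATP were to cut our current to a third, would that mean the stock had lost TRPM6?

Most people would ask about extra free Mg2+, but you are matching it.

I would question using an artificially abundant protein to define normal behaviour, because abundance can blur responses. Organoid researchers meet something similar when sustained cAMP production changes cell fate even from the supposedly ineffective cytosolic location, possibly by flooding the cell's compartments. Your benchmark likewise shows no difference where native channels show a large one, and it could make you discard good cells.

A third is just what wild-type cells should give. For reasons still unresolved, native TRPM6 confers only partial resistance, raising the IC50 from about 1.5 to 3.2 mM. Replace your benchmark with the native predictions at 5 mM: roughly 30% remaining with TRPM6 and 10% without. For a firmer answer, titrate MgATP alongside known wild-type and TRPM6-deleted cells.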